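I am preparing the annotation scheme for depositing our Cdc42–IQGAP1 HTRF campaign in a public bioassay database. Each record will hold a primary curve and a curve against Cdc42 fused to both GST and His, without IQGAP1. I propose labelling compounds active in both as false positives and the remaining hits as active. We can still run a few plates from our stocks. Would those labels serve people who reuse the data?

A dual-tagged curve arises because donor and acceptor antibodies sit on one Cdc42 fusion and give a signal without any partner. A compound can lower it by disturbing detection, or possibly by acting on Cdc42 itself. Some compounds that lower it do reduce native Cdc42–IQGAP1 co-immunoprecipitation, so your label would steer users away from such disruptors.

Spend the spare plates on paired titrations against His-GST and dual-tagged Cdc42, using 100 nM protein and unchanged antibodies and buffer. Annotate compounds that depress His-GST at similar concentrations as interfering. List those flat in both as retained hits. Describe those that depress just the Cdc42 fusion as retained pending a binding test, since the pattern cannot distinguish specific binding from unfolding or aggregation.

Upgrade such a record if GST-free Cdc42 gives a dose-dependent response, for example by thermophoresis, while an unrelated protein with the same tag and label does not.

For any compound still lacking His-GST data at submission, deposit both existing curves and replace "false positive" with "inconclusive".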